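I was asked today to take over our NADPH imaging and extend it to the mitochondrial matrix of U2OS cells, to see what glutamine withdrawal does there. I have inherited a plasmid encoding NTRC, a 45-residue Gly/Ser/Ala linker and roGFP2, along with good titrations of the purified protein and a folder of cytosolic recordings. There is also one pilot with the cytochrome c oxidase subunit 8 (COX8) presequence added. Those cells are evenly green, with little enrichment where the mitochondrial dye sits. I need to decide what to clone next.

Images like these arise when a protein is made and its fluorophore matures, but it fails to accumulate in the organelle. A long flexible linker can cause this even with a sound presequence. The titrations and cytosolic recordings could not have warned us, since neither required import.

My first move is therefore to shorten the linker. For this sensor, 30 residues should allow targeting at essentially no cost to the NADPH response. A stronger presequence or a different linker composition would be an untested fix, so those can wait.

I will order the ordinary human COX8 presequence, followed by NTRC with both catalytic domains, a 30-residue Gly/Ser/Ala linker and roGFP2. I will run the 45-residue version beside it with an identical presequence, so that only the linker differs.

Next I will image both against the mitochondrial marker. A diffuse signal would again mean trouble with targeting, while a dark dish would also make me check expression and degradation. If I need proof of matrix localization, I will use protease protection.

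Whichever version localizes must still sense. I will purify the dimer, because the monomer does not respond, and add NADPH. I will also perturb NADPH supply in cells. My inactive control will have the same linker, with all four NTRC active-site cysteines changed to serines. I must not count dithiothreitol or peroxide responses as validation, because roGFP2 gives them even in that mutant.

Finally, I will calibrate the 405/488 nm ratio by fully reducing and oxidizing the probe in the mitochondria. Untreated dishes need the same time course, since nutrient-poor buffer can push the signal toward oxidation and mimic an effect of withdrawal.

The support for this fix is qualitative, and I cannot say whether length or exact sequence is responsible. My paired transfection will show whether it works here.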